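A cell biologist would naturally assume that if some tumour-conditioned medium makes blood vessels on a chip tumour-like, more will make a better model. And a tumour-associated marker does keep climbing. But at half the feed or more, the networks become so distorted that fluid no longer passes reliably, probably through overstimulation. One-third works better.

Notice what is general here. The quantity you turn up affects several things, and the one you were watching can improve while the one you needed fails. Now let me give you a materials problem.

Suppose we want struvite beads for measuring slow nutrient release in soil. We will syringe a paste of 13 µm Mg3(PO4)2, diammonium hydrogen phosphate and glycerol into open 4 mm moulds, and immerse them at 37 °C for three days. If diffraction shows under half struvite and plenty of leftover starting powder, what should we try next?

Many of you will say to grind harder. Grinding is our dose, then, and surface area is our climbing marker. What might fail meanwhile? Water has to travel into each bead, and fine grains probably impede it by narrowing the pores and forming a crust. The mechanism has nothing to do with blood vessels, but once again the stronger treatment would spoil what we set out to make.

How badly is something you have to be told. At 3–4 µm, no more of the magnesium reacts, and struvite, with its six crystal waters, drops to a few percent. You get dittmarite, which needs only one, and you can't count on tiny beads escaping. Your release curves would describe the wrong mineral.

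So stay near 13 µm and extend immersion to seven days, which can add struvite, though some dittmarite will remain. Quantify the phases at both ages by Rietveld refinement. If the syringe is hard to push, replace about a quarter of the Mg3(PO4)2 with fines, accept some loss of struvite, and leave the rest coarse.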